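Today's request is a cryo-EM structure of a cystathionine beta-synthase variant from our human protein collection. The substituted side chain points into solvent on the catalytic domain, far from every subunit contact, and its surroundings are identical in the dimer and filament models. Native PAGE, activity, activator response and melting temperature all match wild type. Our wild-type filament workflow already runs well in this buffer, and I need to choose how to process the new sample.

Is there any reason to expect something other than filaments? Normal gels and activity can conceal a loss of polymerization when a substitution disturbs the interface, because the released dimers still work. That includes residues outside the oligomerization loop that shift during assembly or brace a backbone contact, and reduced thermal stability would make me warier still.

This residue is remote from the contacts and stays put when the filament forms. The unchanged melting temperature fits that picture. I have no grounds for reorganizing the job around free dimers, so I will use our established filament workflow.

I will freeze at the usual concentration and look through the first micrographs, as I would for any sample. With filaments in view, I will trace them, extract overlapping segments and run 2D classification. Helical refinement can start from the wild-type twist and rise, with both allowed to refine. Then I will compare the density around the substituted side chain with our existing map to see whether anything has changed locally.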